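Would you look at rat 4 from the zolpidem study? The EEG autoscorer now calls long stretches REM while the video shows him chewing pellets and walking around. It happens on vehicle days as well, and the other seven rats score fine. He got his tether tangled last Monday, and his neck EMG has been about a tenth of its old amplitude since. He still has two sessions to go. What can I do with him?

Most likely the tangle damaged an EMG lead or pulled it out of the muscle. Active waking and REM both have strong theta, so without muscle tone the scorer confuses them. If his EEG is intact, you can probably keep him.

Check first that the headcap is firm and the neck isn't sore or swollen, and call the vet if either looks wrong. Then inspect the pins and swap in a good rat's cable and channel. If the amplitude returns, replace the faulty part. If not, the damage is in the implant. Where the wiring allows, record each EMG lead against the reference, since one may still work. If the weak signal still rises with movement, rescale it and retrain his scorer on hand-scored epochs from after the tangle.

Failing that, run both sessions with synchronized video rather than reoperating. Score movement or eating as wake, and accept REM only when he is still, in a sleep posture and coming out of NREM. Rescore everything since Monday blind to treatment, and validate the method on an earlier recording with the EMG hidden, ideally a zolpidem day.

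If agreement is poor, drop his REM results and keep NREM time and spectra, provided those hold up. Switch off any automatic EMG normalization too, as it can turn a dead channel's noise into apparent muscle tone.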